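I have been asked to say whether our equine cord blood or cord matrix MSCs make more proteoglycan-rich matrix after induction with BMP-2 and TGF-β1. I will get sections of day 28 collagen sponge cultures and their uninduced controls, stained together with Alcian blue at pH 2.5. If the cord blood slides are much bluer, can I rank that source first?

When does this dye mislead? It does so in monolayers, where both equine sources look similarly blue although cord matrix cells go on to build little cartilage in 3D. My slides, though, are cut from sponges. The cells have already had to build tissue, so I am making no prediction from a flat culture. In such sections at pH 2.5, Alcian blue intensity does distinguish these sources. I will compare intensity against the controls as usual and, if cord blood is clearly bluer, rank it first.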